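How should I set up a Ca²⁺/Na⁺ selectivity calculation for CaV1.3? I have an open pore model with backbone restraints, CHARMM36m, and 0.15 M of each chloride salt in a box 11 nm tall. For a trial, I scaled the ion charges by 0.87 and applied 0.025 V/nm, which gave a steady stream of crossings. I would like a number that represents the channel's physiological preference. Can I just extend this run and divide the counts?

The ratio of calcium to sodium crossings depends strongly on the driving voltage. A CaV1 model can favor calcium by tens to one at 100 mV and barely discriminate at 200 mV. Sodium is held back by calcium occupying the filter, and a strong field plausibly weakens that obstruction or helps sodium around it. Extending your run would probably sharpen a misleading number.

1. Work out your effective voltage, V = fELz. Yours is 0.87 × 0.025 × 11, or about 240 mV. For 100 mV, you need about 0.0105 V/nm.

2. Finish the parameterization. Scale charged side chains as well as ions, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Treat 0.87 as a starting value, tune it against experimental conductance near 100 mV, and validate on unfitted cations or mutants.

3. Run the mixture at about 100 mV or less. This is the change that matters most. Expect around four calcium crossings per microsecond at 100 mV, so accumulate tens of microseconds over replicates. Keep the trial as a separate result, and compare ratios only at matched voltage.

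4. Verify the block at each voltage by comparing filter occupancy and sodium conductance with and without calcium. Conductance is Nq/(tV) for N crossings in time t, using the unscaled charge q.

5. Give a counting interval. Take exact binomial limits on calcium's share p of the crossings, and convert them with p/(1 − p).

6. Cross-check with free-energy barriers, including the incoming third calcium ion, since omitting it can roughly double the calcium barrier. The estimate exp(ΔΔG‡/RT) ignores the field and alternative pathways, so it will not predict your counts.

This guidance rests on limited modeling of one open state. It does not show that real channels lose selectivity at 200 mV.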